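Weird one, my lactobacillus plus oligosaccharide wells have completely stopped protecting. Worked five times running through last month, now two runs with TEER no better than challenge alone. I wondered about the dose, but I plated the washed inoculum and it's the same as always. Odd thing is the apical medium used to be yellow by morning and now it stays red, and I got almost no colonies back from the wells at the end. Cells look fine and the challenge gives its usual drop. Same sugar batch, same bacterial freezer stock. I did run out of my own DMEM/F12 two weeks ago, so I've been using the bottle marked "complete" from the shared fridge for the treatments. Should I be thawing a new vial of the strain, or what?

Don't thaw a new vial yet. That "complete" DMEM/F12 very likely contains penicillin/streptomycin, which would kill your lactobacilli in the wells. The timing fits, as does a normal inoculum going in with almost nothing coming back. The medium stays red because the bacteria are no longer fermenting the sugar to acid.

Ask whoever made the bottle what went into it, including serum and other supplements. Then get antibiotic-free DMEM/F12 of your original formulation and supplement it exactly as before.

You can confirm this overnight without using any inserts. Put your usual washed inoculum and sugar into each medium, incubate as for the assay, and plate dilutions on MRS at the start and next morning. Wash the samples before plating so that carried-over antibiotic doesn't suppress colonies.

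- If counts collapse only in the shared medium, the bottle is responsible.
- If counts hold in both but only the fresh medium turns yellow, compare glucose and buffering, although that alone wouldn't explain your missing colonies.
- If counts collapse in both, remake the sugar solution and any common supplements, and try a fresh culture from the freezer.

For the next barrier run:

- Use antibiotic-free medium in both compartments, including for the challenge, because basolateral antibiotic can cross once the barrier loosens.
- If the monolayers are maintained with antibiotics, rinse both sides with warm antibiotic-free medium and switch them over 24 to 48 hours beforehand.
- Keep your original bacterial dose and timing, with untreated and challenge-only controls in the same medium.
- If you have spare inserts, include a treated set in the shared medium for a direct comparison.

Yellow medium by morning will be your first sign that things are back to normal. If the colonies return but protection doesn't, look next at any change in serum or cell passage. Record the two failed runs as suspected antibiotic exposure, and keep them, since they hint that protection needs live bacteria.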